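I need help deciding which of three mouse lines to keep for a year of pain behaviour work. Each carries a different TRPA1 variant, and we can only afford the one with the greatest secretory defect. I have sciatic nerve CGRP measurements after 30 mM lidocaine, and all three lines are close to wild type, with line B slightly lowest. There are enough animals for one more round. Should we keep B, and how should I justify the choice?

Keep all three until you have measured release at 10 mM, because your present ranking cannot support the decision. With 30 mM, the wild-type reference is depressed, and defective nerves gain CGRP output that bypasses TRPA1 and TRPV1 and comes partly from mobilising internal calcium. A completely inactive variant could sit anywhere in your list.

Commit the whole remaining round to the lower concentration, including wild-type littermates. Use 2.71 mg/mL anhydrous lidocaine hydrochloride in carbogenated synthetic interstitial fluid, with 1.5 mM calcium and pH 7.4. Following 30 minutes of washing at 32°C, move each fresh nerve through buffer twice, lidocaine once and buffer again, at five-minute intervals.

For each nerve, subtract tube two from tube three. Compare each line with its controls by Mann–Whitney test, allowing for three comparisons. Then rank by percentage loss, calculated as 100 × (1 − mutant median / control median).

Expect a nonfunctional variant to lose upwards of 90%, and a partly functional one less. If two lines approach that floor, choose between them on breeding performance. The behavioural phenotype will still need its own test.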